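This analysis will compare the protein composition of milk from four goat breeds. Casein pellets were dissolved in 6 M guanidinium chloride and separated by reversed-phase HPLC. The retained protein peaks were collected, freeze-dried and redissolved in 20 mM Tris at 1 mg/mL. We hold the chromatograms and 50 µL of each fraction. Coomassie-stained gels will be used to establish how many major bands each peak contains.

The usual first choice is to boil in Laemmli buffer and run without interruption, and that is correct here. Salt matching, well flushing and a buffer change are needed when molar guanidinium remains in the loaded sample and precipitates dodecyl sulfate. In these preparations, it passed through the column before the proteins eluted. We will therefore heat four volumes of each fraction with one of reducing 5× buffer, load 5 µg per lane beside a ladder, run normally, stain and count the bands.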